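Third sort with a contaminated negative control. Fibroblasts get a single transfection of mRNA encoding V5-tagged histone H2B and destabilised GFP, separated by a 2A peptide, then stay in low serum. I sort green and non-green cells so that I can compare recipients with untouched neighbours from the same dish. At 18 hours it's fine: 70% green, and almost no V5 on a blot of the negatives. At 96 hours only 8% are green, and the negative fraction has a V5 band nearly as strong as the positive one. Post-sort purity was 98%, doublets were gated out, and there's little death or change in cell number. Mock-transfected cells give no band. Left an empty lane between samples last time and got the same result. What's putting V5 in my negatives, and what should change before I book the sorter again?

Your negatives are almost certainly transfected cells that have stopped being green. The 2A peptide yields two separate proteins with different lifetimes. Once the mRNA decays, destabilised GFP disappears within hours, whereas H2B stays in chromatin, with little division to dilute it in low serum. Going from 70% to 8% green means about 62 of every 92 negatives, or two thirds, were recipients. Sort purity only confirms their current colour.

To confirm this without the sorter, stain wells for V5 at 18 and 96 hours. Roughly 70% of nuclei should be positive at both times.

The simplest fix is to sort at 18 hours, gating well clear of dim cells, and replate the fractions separately until 96 hours. If they must remain neighbours throughout, fix and permeabilise at 96 hours and sort on V5, provided your readout tolerates fixation. For live cells, use a stable fluorescent protein fused directly to H2B, so the marker lasts as long as the histone. Check the separation at 96 hours on an analyser before booking.

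Consider lowering the dose to reach 30 to 50% transfection, giving you more true negatives. Treat the three existing 96-hour sorts as comparisons between lingering expressers and mostly former expressers.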